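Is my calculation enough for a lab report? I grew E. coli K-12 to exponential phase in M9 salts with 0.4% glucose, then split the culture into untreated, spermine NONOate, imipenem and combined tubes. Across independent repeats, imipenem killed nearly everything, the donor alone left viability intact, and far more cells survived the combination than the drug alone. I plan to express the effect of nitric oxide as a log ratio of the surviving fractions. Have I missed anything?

Counts like yours probably arise because NO inhibits respiration and lowers the proton motive force on which killing seems to depend. The effect can be hidden in rich broth, where E. coli appears to keep its membrane energized by other routes. You grew and treated your cells in minimal glucose, so that source of underestimation is absent.

Go ahead as planned. Divide final by initial CFU for each tube, then take log10(survival with both / survival with imipenem alone). Report this as protection in M9 glucose at your doses.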